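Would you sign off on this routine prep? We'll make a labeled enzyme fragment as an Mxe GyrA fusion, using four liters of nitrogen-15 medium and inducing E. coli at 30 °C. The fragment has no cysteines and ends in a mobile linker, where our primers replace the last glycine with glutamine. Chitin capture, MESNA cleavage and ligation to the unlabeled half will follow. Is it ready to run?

With no cysteines in the fragment, you needn't fear MESNA reducing a structural disulfide. My hesitation is over trading stability for ease of release. That trade pays only if the gain at the intended step exceeds the leakage beforehand, and a ranking for that step alone can't tell you.

For you, leakage means hydrolysis during induction. Glutamine is fine at some sites, but it, lysine and arginine often forfeit 40–50% at 25–37 °C. Up to two of your four liters could go into labeled protein that cannot be joined to anything.

Redesign the primers to leave the glycine in place, and prepare another junction as a fallback. Whatever the tables suggest, glycine is a sound starting point in a flexible linker, with losses that can be below about 10% and good recovery. That hasn't held for every lab, so rehearse without isotope. Induce at 25 °C for about six hours and compare fusion with free intein on a thiol-free gel, allowing for their masses. Capture without thiols, then cleave at room temperature for at least 12 hours in 200 mM MESNA with strong HEPES buffering at pH 7.4. Inspect the beads for uncleaved fusion, and order the label once a trial ligation near 1 mM, solubility permitting, succeeds.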